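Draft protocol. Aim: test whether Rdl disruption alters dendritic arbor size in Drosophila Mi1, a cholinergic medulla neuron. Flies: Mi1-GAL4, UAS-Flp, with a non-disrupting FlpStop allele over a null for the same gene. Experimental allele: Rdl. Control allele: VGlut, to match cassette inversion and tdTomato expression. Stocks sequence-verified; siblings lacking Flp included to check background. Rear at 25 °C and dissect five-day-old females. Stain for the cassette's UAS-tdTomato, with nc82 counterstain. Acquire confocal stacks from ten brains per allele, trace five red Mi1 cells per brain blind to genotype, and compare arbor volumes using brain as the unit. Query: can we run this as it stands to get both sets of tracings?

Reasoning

The logic of the control is appealing. Mi1 is cholinergic, so disrupting VGlut should be harmless, and because tdTomato is driven by UAS, it should appear after inversion whether or not the host gene is transcribed. On that reasoning both genotypes give red cells.

But suppose the control brains came out dark. Sequence verification makes a faulty cassette unlikely, and the driver and Flp source are shared. What differs is the cassette's location. Mi1 should express Rdl, so that locus is probably open. VGlut is a transmitter identity gene that this neuron keeps off, and it may sit in repressed chromatin. That could hinder Flp access, or keep GAL4 from activating the reporter even after inversion. UAS transgenes are sensitive to position, and this one lies inside a gene chosen precisely for being silent.

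Many UAS insertions work in inactive regions, so failure is not certain. Still, nothing in your checks addresses it, since siblings without Flp should be dark anyway. Even partial silencing would matter, because dimmer cells lose their fine branches in tracing and seem smaller, and blinding cannot correct that.

My other concerns are smaller. The null over an uninverted cassette leaves a working copy elsewhere in the animal, and using brains as the unit handles clustering. Neighbouring labelled cells could complicate tracing, but you need only five separable ones per brain.

So I expect the Rdl tracings to be obtainable, but see a substantial risk of few, faint or no red Mi1 cells with VGlut, and I would not run it as it stands. I would use the same Rdl FlpStop allele over a wild-type chromosome as the control, keeping the driver and Flp. That matches the reporter's location while leaving one functional copy in the labelled cells. Stain a few brains of both genotypes first to confirm comparable brightness and separable arbors, then collect the full set.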